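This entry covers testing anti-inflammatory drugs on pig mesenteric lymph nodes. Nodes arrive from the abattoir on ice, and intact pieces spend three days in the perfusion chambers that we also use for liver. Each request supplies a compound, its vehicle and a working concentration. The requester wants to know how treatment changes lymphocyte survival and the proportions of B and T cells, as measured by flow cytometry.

1. Analyze fresh pieces from each animal, because cultured values need their own baseline.
2. Cast four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, without collagen sponges. This step matters most. The customary sponge sandwich lets lymphocytes wash away and lowers viability, which can obscure a drug's effect.
3. Place the set gel between the adaptors with 10 mL of medium containing drug or vehicle. Cycle 3 mL in and out at 1 mL/min with five-second pauses, since embedded tissue still needs medium exchange.
4. Keep the gel on if a request involves added T cells. In human tissue, a few circulating CAR T cells get in and deplete B cells within two days, despite the fine pores.
5. On day three, stain two dissociated cubes with Annexin V, DAPI and subset markers, and section two to inspect their structure.
6. Divide tissue cells by tissue plus medium cells to detect escape.
7. Include sponge-mounted pieces in your first run, because the evidence is limited and comes from human tissue.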